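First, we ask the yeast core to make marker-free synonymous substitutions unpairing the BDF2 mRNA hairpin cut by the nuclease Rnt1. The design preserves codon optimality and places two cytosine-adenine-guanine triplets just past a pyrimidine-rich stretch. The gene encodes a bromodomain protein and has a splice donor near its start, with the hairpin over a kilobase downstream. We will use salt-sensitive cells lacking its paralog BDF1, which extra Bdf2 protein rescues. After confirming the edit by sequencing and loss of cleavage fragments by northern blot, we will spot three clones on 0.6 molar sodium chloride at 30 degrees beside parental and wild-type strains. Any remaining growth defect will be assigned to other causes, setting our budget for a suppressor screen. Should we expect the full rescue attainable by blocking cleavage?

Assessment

Rescue depends on making more Bdf2 protein, so we need the message that escapes Rnt1 to remain intact and translatable. Synonymous changes preserve the protein, matched codon optimality makes slower translation or codon-driven decay unlikely, and marker-free editing leaves the flanking regulatory regions alone. Those routes to a weak rescue seem minor.

Residual cleavage could also leave the cells sick, especially as salt stress increases Rnt1 attack on this transcript. However, Rnt1 needs a paired stem, which we are removing, and the northern blot tests that directly. Three clones make an incidental mutation an unlikely explanation too.

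But would disappearing fragments mean that the message survived? They would also disappear if something else removed that region first. BDF2 is already subject to spliceosome-mediated decay, which uses the donor near its start and yields products that are degraded in the nucleus. Our edit places two cytosine-adenine-guanine triplets after a pyrimidine-rich stretch, which is just what a yeast splice acceptor looks like. Unpairing the hairpin makes them more accessible as well. They would need a suitable upstream branch point, which we have not established, but the gene's existing splicing activity makes that credible. A kilobase is long for a yeast intron, yet offers little protection in a transcript that already engages the spliceosome.

Splicing to either new site would delete much of the coding region, whatever the reading frame. We could then see correct DNA, no cleavage fragments and poor growth in all three clones, having exchanged one route of message loss for another. The suppressor screen would be chasing a defect of our own design.

We should not count on full rescue from this construct. The risk is substantial, although its size is uncertain. Let us have the core choose unpairing substitutions that create no acceptor-like sites, then check under salt for increased full-length message and new splice products before any remaining defect sets the screen budget.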